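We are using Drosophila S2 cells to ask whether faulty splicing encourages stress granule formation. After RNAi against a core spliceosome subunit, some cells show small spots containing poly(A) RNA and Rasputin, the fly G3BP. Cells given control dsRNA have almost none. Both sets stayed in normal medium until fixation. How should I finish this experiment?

Challenge both cultures with stress, because splicing inhibition can suppress granules and resting controls cannot reveal that. Compare control and knockdown, each with and without arsenite, scoring positive cells and granule area. Titrate the arsenite, since the evidence comes from human cells.

Call your spots "stress-like granules" for now, as other assemblies share those markers. Alongside arsenite granules, check eIF3b, eIF4B and RPS6 enrichment, sensitivity to cycloheximide (100 μg/ml, 30 minutes) and ISRIB pretreatment (5 μM, 3 hours), and eIF2α phosphorylation. Consistently negative results argue against canonical stress granules.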